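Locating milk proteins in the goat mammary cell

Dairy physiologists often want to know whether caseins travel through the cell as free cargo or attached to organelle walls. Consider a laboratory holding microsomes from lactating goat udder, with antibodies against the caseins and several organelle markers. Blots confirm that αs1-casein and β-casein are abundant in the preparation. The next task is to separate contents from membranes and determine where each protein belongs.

The customary reagent, carbonate at pH 11.2, is unreliable for organelles packed with casein. Even when supplemented with saponin, DTT and 1 M KCl, it can leave a small share of luminal protein behind. Some of that floats with the membranes and passes for bound protein. Extraction is more complete when saponin opens the vesicles in a buffer that takes casein micelles apart.

This buffer contains 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Working at 4°C with protease inhibitors, dilute 100 µg of microsomal protein five- to tenfold into it, to a volume of 250 µl. Leave for 30 minutes, centrifuge for one hour at 110,000 g, and reserve the supernatant. Give the pellet a 15-minute wash in 10 mM HEPES pH 7.4 and sediment it again.

For flotation, take up the pellet in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Bring it to 60% sucrose with 1.5 ml of an 80% solution in the same buffer. Layer on 2 ml of 40% and 0.5 ml of 10% sucrose. After 15 hours at 35,000 g, collect 1 ml fractions downward. Floating membranes occupy the upper three.

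Immunoblot all fractions, the pellet and the reserved supernatant beside an unpermeabilised sample. Floating casein indicates association only when calnexin also floats and virtually all the soluble marker protein disulfide isomerase has been extracted. In rat material, expect β-casein to be cleared while part of the αs1-casein remains.

The buffer's advantage rests on qualitative evidence from rat, so validate it in goat by following these markers in parallel carbonate and neutral-buffer extractions. Release does not exclude weak binding in the living cell, and retention does not prove direct contact with lipid.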